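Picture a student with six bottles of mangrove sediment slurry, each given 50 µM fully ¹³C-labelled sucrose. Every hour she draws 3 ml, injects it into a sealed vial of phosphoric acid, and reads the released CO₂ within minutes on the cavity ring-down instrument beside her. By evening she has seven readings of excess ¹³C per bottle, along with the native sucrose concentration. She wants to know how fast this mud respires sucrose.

She can fit those readings directly. Trouble arises when subsamples sit in storage, where cells can survive even mercuric chloride and keep respiring leftover label. That calls for frozen partner samples to check labelled CO₂ against substrate loss. But her vials were acidified and read within minutes, so each reflects the bottle at the moment of sampling.

She therefore regresses excess ¹³C against time, allowing for withdrawals, headspace CO₂ and slurry dilution. Dividing by the labelled fraction of the sucrose pool gives her the rate at which sucrose carbon is respired.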